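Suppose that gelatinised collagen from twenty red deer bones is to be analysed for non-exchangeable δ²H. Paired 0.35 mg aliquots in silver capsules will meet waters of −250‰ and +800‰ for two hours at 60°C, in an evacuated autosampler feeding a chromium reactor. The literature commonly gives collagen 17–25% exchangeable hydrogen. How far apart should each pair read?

The calculation needs a number obtained by one procedure to hold for another. Such numbers carry their original conditions with them, and pull predictions toward those conditions. In cell biology, a fluorescent reporter that marks the start of DNA replication in cycling breast cells dates it too early in cells recovering from starvation, where detectable synthesis lags.

The 17–25% comes mostly from offline equilibration, where re-adsorbed moisture may inflate apparent exchange. The deer samples will reach the reactor without meeting air, so the implied separation of 180–260‰ is likely to be far too large, making a sound run look faulty.

Online, under these conditions, collagen can show only about 6% exchange, roughly 5–10%. Even halving the older figures for mild heating overshoots the typical value. Expect about 0.06 × 1050, or 60–65‰. Results are mixed between laboratories, so check by dividing each pair's difference by 1050α, stating your fractionation factor α. If the standards behave, accept 5–6% without hunting for leaks.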